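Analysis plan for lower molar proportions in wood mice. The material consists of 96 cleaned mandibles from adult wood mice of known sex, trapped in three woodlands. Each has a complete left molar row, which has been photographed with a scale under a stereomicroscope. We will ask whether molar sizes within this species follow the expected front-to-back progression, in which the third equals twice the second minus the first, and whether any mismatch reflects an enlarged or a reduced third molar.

**Outcomes.** All analyses will be performed in parallel on length and area from the same mandibles. A single outcome could mislead, because area ratios combine length and width ratios, which may diverge enough to reverse the third molar's apparent departure. Neither outcome is known to be better, so neither will take priority. Support for such reversal is limited to one species, and we assume neither its presence nor its direction.

**Measurement.** Maximum mesiodistal length and buccolingual width will be measured in replicate on every crown, with area estimated as their product. Outline area will supplement these if crowns are irregular, but will not replace length.

**Pooling.** Sexes and woodlands will be compared first. A coefficient of variation above about 15% for a ratio will prompt a search for mixed samples, unless these populations prove to include mice lacking third molars.

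**Mean departure.** We will calculate D = (M3 − 2M2 + M1)/M1 for every mouse and obtain a 95% bootstrap interval for its mean. Positive values denote enlargement relative to the inhibitory cascade.

**Pattern of variation.** Reduced major axis regression of M3/M1 on M2/M1 will be assessed against slope 2 and intercept −1. Because a sample may cluster near this line without following it, three further predictions will be tested, accounting for measurement error:

- Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
- Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
- Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

These tests will be restricted to groups with at least 40–50 complete rows. No composite rows will be used.

**Reporting.** Results will give one direction and interval for length and another for area. We will describe the third molar as simply enlarged or reduced only if both intervals lie entirely on the same side of zero. Under any other result, every claim will name its measure, and width ratios will be examined for shape differences before a developmental cause is proposed.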